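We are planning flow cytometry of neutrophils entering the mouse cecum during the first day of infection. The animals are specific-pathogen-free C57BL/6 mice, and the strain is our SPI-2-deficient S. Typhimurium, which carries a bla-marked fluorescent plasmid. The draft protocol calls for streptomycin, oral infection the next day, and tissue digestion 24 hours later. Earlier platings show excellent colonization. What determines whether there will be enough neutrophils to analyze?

Work backward from the cytometer. Neutrophils accumulate because the mucosa is inflamed. Early inflammation follows tissue invasion, which requires bacteria to express SPI-1. As a rough guide:

Invasion-ready bacteria = luminal population × fraction expressing SPI-1.

Plating measures only the first factor, and intact genes do not fix the second. Streptomycin and ampicillin both clear space for Salmonella, but spare different commensals. Ampicillin is associated with more SPI-1 expression and invasion, although the trigger is unknown. After streptomycin, a cecum full of your mutant may therefore be barely inflamed at harvest.

It follows that you should change the pretreatment. Verify the strain's ampicillin resistance, since residual drug could suppress it. Gavage every group once with 20 mg ampicillin sodium salt in 50 µL sterile water, then give 5 × 10^7 CFU orally 24 hours later.

The evidence is limited, so pilot the fluorescent strain itself before booking the cytometer. Fecal lipocalin-2 should start low and rise well above 200 ng/g by day one, with about 10^9 CFU/g feces and colitis visible in cecal sections.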